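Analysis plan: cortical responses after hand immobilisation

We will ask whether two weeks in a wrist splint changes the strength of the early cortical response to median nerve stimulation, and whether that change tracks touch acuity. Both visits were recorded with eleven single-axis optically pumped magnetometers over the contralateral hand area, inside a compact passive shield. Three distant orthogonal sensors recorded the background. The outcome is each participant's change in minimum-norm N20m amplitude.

The correlation with acuity depends on trustworthy source estimates, so preprocessing will be settled first. Interference that survives reference regression could shift sources and masquerade as change between visits. Our provisional pipeline therefore includes first-order homogeneous field correction (HFC). Sensor responses may shrink by about half, but choosing the larger waveform would ignore how much noise disappears.

After filtering, bad-channel removal and reference regression, we will form M = I − N pinv(N), where N's rows are the n sensors' unit orientations. Data Y become MY, lead field L becomes ML, and whitening uses rank n − 3.

Reserved trials from both visits will be processed with and without HFC. Sensor and source signal-to-noise ratios will equal the absolute difference between the 3 ms peak mean and the baseline mean (−200 to −100 ms), divided by baseline standard deviation. Benefit is not established for every system, so HFC stays only if these ratios rise across participants and maxima fall in well-sampled cortex near the central sulcus.

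We will then apply the chosen pipeline to both visits' remaining trials and relate amplitude change to acuity change.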